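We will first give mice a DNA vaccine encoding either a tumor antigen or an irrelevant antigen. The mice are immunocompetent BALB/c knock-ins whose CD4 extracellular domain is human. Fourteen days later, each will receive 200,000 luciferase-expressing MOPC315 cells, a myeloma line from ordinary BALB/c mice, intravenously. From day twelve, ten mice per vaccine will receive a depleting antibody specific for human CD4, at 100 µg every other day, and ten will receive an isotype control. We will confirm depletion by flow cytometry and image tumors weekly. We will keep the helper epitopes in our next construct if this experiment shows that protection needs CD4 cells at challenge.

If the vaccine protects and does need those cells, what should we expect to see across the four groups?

The comparison depends on the antibody removing host CD4 cells without touching the tumor. Myeloma lines can carry unexpected surface markers, and an antibody that bound MOPC315 could shrink tumors directly and mask a loss of protection. However, these cells come from ordinary BALB/c mice, so any CD4 they display is the mouse protein. Our antibody recognizes human CD4, which only the host carries. The hosts are otherwise BALB/c, so the graft remains tissue matched.

Timing comes next. Starting on day twelve leaves initial priming intact and gives the antibody two days to act before challenge. Repeated dosing should hold numbers down, and flow cytometry will show whether it does. Antibodies and CD8 cells generated with earlier help may persist, but if they were enough to protect, CD4 cells would be dispensable at challenge, contrary to what we are supposing.

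Depletion also removes regulatory T cells, which could strengthen responses against the tumor or its luciferase and slow growth somewhat. All groups receive the same cells, though, and the depleted mice given the irrelevant vaccine measure that effect. We can therefore judge the vaccine's benefit within each antibody treatment. With ten mice per group and weekly imaging, a substantial loss of that benefit should be visible.

We can be fairly confident, then, of seeing one protected group and three with progressive disease. Mice given the tumor vaccine and isotype control should show low, delayed or absent luminescence. Both irrelevant vaccine groups should show steadily rising signals, probably at similar rates. Mice given the tumor vaccine and depleting antibody should develop tumors much like the depleted controls, or show intermediate growth if the dependence is partial. The experiment can go ahead as planned, and that pattern would support keeping the helper epitopes.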